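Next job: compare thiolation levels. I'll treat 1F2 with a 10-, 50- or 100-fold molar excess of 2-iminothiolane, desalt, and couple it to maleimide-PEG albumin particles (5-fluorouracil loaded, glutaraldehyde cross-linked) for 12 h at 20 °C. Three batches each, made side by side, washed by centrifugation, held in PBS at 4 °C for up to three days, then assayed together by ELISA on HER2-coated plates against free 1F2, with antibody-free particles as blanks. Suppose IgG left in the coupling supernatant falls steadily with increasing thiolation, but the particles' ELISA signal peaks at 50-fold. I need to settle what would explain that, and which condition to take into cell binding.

The two readouts measure different things. Loss of IgG from the supernatant tracks how much antibody ends up with the particles, whereas the HER2 ELISA requires antibody that can still bind. 2-Iminothiolane modifies lysines indiscriminately, so more reagent gives more coupling but also more chance of altering residues near the binding site, tethering the antibody at several points or forming disulfide-linked aggregates.

Could the three days in storage have cost activity instead? IgG normally keeps for weeks in PBS at 4 °C, and the linkage should largely survive a few days in the cold. The batches were also made side by side and assayed together, so all conditions share the hold. It would take a rapid loss confined to the 100-fold material to create this peak, and even that would be a consequence of heavy thiolation. Storage doesn't change the reading.

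The best explanation is a trade-off between loading and function. At 10-fold, too little antibody attaches. At 100-fold, more is taken up, but a smaller fraction is active and accessible. At 50-fold, the particles have the most HER2-binding activity of the three. These data don't separate the possible kinds of damage, but the choice doesn't depend on that.

Take the 50-fold condition into cell binding, comparing HER2-positive and HER2-negative cells at equal particle doses, with the antibody-free particles as the background control.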